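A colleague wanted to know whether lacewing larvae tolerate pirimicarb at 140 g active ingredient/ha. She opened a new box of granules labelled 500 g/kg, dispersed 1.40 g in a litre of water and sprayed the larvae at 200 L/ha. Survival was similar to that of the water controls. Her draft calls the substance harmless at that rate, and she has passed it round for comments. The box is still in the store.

The arithmetic is correct, but the conclusion depends on the box really containing 500 g/kg. Commercial products sometimes miss their stated content by a quarter or more in either direction. If hers were a quarter short, the larvae would have received 105 g/ha, and the rate she calls harmless would never have been tested. Good weighing and calibration would not show this.

She should have three representative portions assayed by validated chromatography against a certified standard, check recovery and agreement, and repeat anything surprising. Too little is known about such discrepancies to borrow a correction from another pack.

Since she kept no spray liquid, I would then repeat the test. For one litre, the mass in grams is 1000 × 140 ÷ (200 × measured content in g/kg). She should analyse the stirred liquid as loaded and promptly weigh sprayed discs before, during and after the run. Measured g/L multiplied by measured L/ha gives the delivered rate, which must reach 140 g/ha to support her claim. Until then, the draft should describe the rate as nominal.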